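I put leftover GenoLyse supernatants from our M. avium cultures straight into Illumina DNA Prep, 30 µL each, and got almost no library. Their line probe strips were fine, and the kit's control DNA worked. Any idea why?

The likeliest cause is that the lysate went in unpurified. Using 30 µL carries a lot of salt and cell debris into tagmentation, and possibly very little DNA, since a strip needs far less than a library does. Your control shows that the kit and your handling are probably fine.

GenoLyse is alkaline and the transposase needs double-stranded DNA, but TB lysates can still give good libraries after precipitation and bead clean-up. That is less certain for M. avium, so try two first.

Spin the leftovers at 21,000 × g for ten minutes. Mix 190 µL of supernatant with 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol, scaling down as needed. Hold at −20 °C for an hour, then spin for ten minutes at 4 °C. Wash with 70% ethanol, dry, dissolve in 20 µL of water and clean with 1× AMPure XP beads.

Measure by Qubit dsDNA HS and screen by PCR for a mycobacterial target of about 600 bp. If you recover several nanograms and it amplifies, make a trial library. If either check or the library fails, go back to the cultures:

1. Pellet 1 to 2 mL of well-grown broth, or take a loopful from solid medium, and resuspend in TE or 10 mM Tris.
2. Inactivate by your validated method.
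3. Bead-beat with 0.1 mm beads, for example three 30-second bursts with cooling between them, then spin down the debris.
4. Clean the supernatant with 1× AMPure beads, wash twice with fresh 80% ethanol, and elute in 10 mM Tris.
5. Quantify by Qubit, since NanoDrop also counts RNA and single-stranded DNA. Aim for 100 ng with five PCR cycles, or increase the cycles for lower inputs, up to twelve for 1 to 9 ng.

Try two extracts alongside the control before committing the batch. If yields are poor, grow more biomass or use a lysozyme, proteinase K and CTAB extraction. If the supernatants are all you have left and still fail after purification, try a library kit designed for single-stranded DNA, or use targeted PCR if you only need a few genes.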